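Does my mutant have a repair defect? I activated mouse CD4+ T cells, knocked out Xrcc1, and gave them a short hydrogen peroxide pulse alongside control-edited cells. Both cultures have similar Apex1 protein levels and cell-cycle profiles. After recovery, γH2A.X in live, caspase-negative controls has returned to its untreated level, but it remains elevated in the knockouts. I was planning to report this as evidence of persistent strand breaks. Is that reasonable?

Yes. The reading can reverse when proliferating T cells lack Apex1, since abasic sites go uncut, cycling falls, and γH2A.X can drop below the bright healthy baseline. Labs disagree on that effect, so anyone deleting Apex1 should verify it locally.

Your cells retain Apex1 and cycle comparably. XRCC1 helps finish repair once the backbone is already broken, so losing it leaves breaks open, and these can raise γH2A.X. Subtract each genotype's untreated signal, compare what remains after recovery, and report delayed repair. An alkaline comet assay can confirm your interpretation.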